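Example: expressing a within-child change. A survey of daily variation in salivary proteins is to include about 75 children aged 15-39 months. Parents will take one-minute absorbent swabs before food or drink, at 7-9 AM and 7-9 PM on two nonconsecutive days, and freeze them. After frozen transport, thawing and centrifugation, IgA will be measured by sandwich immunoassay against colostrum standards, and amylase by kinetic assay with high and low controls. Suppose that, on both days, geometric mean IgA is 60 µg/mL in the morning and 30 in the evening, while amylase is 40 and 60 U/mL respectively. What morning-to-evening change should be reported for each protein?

Your immunoassay responds to captured IgA per volume of recovered saliva, and the kinetic assay to substrate turnover per volume. Both therefore depend on how much fluid accompanies the protein, and saliva may well be more concentrated after sleep, when flow is low.

If neither protein had any pattern of its own and only water content changed, both would move in the same direction by the same factor. Instead, IgA halves while amylase rises by half, so the amylase-to-IgA ratio triples, and any shared dilution cancels from that ratio. Flow could still explain a substantial part of the IgA fall, in which case it would be hiding some of the amylase rise. That matters for a claim about secretion rates, but the concentration changes are real either way.

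Residual breast milk could also supply IgA that the assay would recognize. To create this pattern, though, it would have to double the morning geometric mean across the group, which is unlikely with swabs taken before feeding and many children of this age weaned.

Report that, from morning to evening, IgA concentration fell by 50% (evening-to-morning ratio 0.50, from 60 to 30 µg/mL) and amylase activity per millilitre rose by 50% (ratio 1.50, from 40 to 60 U/mL). Provided the same children contribute at both times, these ratios equal the geometric means of the within-child ratios. Take confidence intervals from the paired log differences, averaged over each child's two days, and back-transform them.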